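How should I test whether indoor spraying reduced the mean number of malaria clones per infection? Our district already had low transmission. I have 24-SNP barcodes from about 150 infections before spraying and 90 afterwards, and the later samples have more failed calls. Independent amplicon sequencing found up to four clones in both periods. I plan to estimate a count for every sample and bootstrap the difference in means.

Get the counts right first, because bootstrapping preserves their bias. In THE REAL McCOIL's categorical method, a generous maxCOI can give homozygous, single-clone samples estimates in the teens, particularly when many calls are missing or show minor alleles. A few among your later samples could conceal a decline. Set maxCOI to 4 for both periods, following your amplicon data, with M0 = 2. This advice rests on simulations, so refit with higher caps and inspect whichever samples move. Raise the cap only if their heterozygous calls support more clones, and then bootstrap.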